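Two equally long branches on a plant cutting seem to have grown in peace. But in some lines of the laboratory weed Arabidopsis, one branch dominates, stalls for reasons nobody knows, and is then matched by its suppressed neighbour. Only repeated measurements reveal the rivalry.

A rat's brain can be just as deceptive. Tiny clots sent up its supplying artery really do plug vessels, yet a day later there may be none to find. How they are removed is unsettled. In stem and brain alike, the final state keeps a poor record of what came before.

Now consider extracellular vesicles, the small membrane parcels that cells shed.

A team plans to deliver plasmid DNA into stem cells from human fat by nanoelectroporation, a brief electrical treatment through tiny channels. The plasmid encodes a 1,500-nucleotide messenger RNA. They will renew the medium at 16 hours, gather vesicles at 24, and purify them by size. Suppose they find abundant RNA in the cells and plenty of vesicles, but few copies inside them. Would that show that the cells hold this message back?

Once more, something is set in motion and inspected only after it has had time to subside. The electrical treatment is the injection, and the loaded vesicles are the clots, though here the experimenters do the clearing when they renew the medium. They would underestimate export and might invent a retention mechanism to explain it.

Packaging sounds as though it should take many extra hours, but in these cells vesicle RNA peaks with cellular RNA, at about 8 hours. Shedding peaks at about 12. The cargo then thins while expression and shedding are still vigorous, probably because the cells are recovering from the pulse. The evidence is limited to one device, so the team should save and replace the medium every 4 hours for 32 hours, counting both vesicles and RNA copies. Their harvest should begin at the pulse and end when new vesicles bring little RNA, with 16 hours a sensible first cutoff.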